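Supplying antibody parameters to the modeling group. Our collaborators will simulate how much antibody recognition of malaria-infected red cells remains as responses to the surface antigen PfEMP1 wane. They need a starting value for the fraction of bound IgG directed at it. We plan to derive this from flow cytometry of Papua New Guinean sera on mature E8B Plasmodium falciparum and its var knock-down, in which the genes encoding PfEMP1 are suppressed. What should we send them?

An antigen's estimated share depends on which cells stand for its absence. In E8B with Papua New Guinean sera, var knock-down leaves roughly double the IgG binding left by deleting the PfEMP1 trafficking protein SBP1. That shifts the share by some 10–20 percentage points, which the simulation would inherit.

1. Obtain a matched E8B SBP1 knockout, because the planned pair supplies only the lower estimate.
2. Stain all three lines as pigmented trophozoites with sera at 1:10, so that stage differences do not distort the comparison.
3. Subtract uninfected-cell from infected-cell geometric mean fluorescence, then subtract each line's mean with malaria-naive sera. This removes background binding.
4. Calculate (parent − knock-down)/parent and (parent − knockout)/parent for each serum to show how much the baseline matters.
5. Test the knock-down for PfEMP1-specific staining or adhesion before preferring the larger value. That value credits the gap to leftover PfEMP1, which is probable but unproven.
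6. Send both values whenever they differ, and have the modelers run the simulation at each.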